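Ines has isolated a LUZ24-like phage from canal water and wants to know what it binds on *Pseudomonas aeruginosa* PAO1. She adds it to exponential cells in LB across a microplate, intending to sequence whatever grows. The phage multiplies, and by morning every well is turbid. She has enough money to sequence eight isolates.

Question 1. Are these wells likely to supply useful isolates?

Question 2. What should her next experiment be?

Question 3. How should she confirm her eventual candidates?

Answer 1. Probably not. Exponential LB cells carry roughly a tenth as much of the likely receptor, Psl, as cells in minimal medium. Sensitive survivors can therefore swamp mutants.

Answer 2. She should grow the parent with and without phage in several media, including acetate minimal medium, then select in one that visibly clears.

Answer 3. She should keep that medium from preculture through purification and retesting. Evidence is narrow and results differ between laboratories, so she must check that a parent control dies while her candidates grow.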